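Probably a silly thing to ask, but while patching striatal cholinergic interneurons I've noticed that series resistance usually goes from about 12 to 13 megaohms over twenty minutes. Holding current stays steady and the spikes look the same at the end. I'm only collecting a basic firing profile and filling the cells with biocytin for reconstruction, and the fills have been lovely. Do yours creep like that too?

A drift from 12 to 13 megaohms over twenty minutes is entirely normal, and usually just reflects a little membrane settling into the tip. That's about 8%, comfortably inside the usual 20% cutoff, and with steady holding current and unchanged spikes, these are good recordings.

Keep noting the start and end values, and touch up the bridge balance before your current steps. It's worth taking the firing profile in the first few minutes, since spontaneous firing in cholinergic interneurons can run down with dialysis even when access is perfect. The remaining time lets the biocytin spread, and with fills that good, I wouldn't change anything.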